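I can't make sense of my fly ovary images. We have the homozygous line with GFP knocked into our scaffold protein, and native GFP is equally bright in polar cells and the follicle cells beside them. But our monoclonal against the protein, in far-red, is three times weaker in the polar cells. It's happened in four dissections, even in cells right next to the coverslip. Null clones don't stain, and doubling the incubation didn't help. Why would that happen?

My best bet is that the monoclonal's epitope is masked in polar cells. The GFP suggests equal amounts of protein, while the antibody reports only how much of one small site is available. The null clones establish specificity, and the superficial cells and longer incubation argue against depth or slow penetration.

There are three explanations worth testing, in this order:

1. A binding partner or conformation hides the site. This is quite plausible for a scaffold, and fixation locks such complexes in place. Try antigen retrieval in 10 mM citrate, pH 6, at 95 degrees for 10 to 20 minutes, or 1% SDS for five minutes followed by thorough washing. A shorter fix, around 10 minutes, is also worth trying.
2. A modification blocks binding, most likely phosphorylation. Treat fixed, permeabilized ovaries with lambda phosphatase before staining, alongside a control with phosphatase inhibitors. Recovery only with active enzyme would point to a phosphorylation-sensitive epitope.
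3. Polar cells make an isoform or cleavage product that retains GFP but lacks the epitope. Compare the immunogen and GFP insertion site with the annotated isoforms in FlyBase. This becomes likelier if neither treatment helps.

For the next dissection, split the ovaries between untreated, retrieval and phosphatase conditions, and co-stain with anti-GFP from a different host species in the red channel. You'll need it because heat and SDS can destroy native fluorescence, and it also tests access directly. If anti-GFP is even while the monoclonal stays weak, the difference lies at the epitope. If both are weak, antibodies are being excluded from those cells or a dense complex, so try lighter fixation and stronger permeabilization. Compare polar cells with their neighbors within each egg chamber.

If it remains unresolved, use an antibody against another region, ideally a polyclonal. Meanwhile, rely on native GFP for abundance, and don't report the weaker staining as less protein. The mismatch may be telling you that the scaffold does something different in polar cells.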